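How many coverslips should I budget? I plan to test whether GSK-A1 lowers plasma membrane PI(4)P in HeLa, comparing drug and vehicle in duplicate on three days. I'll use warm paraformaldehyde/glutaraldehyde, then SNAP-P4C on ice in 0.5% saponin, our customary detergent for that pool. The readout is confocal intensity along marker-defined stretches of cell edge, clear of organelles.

Choosing detergent by compartment is an antibody habit, and habits transferred between reagents can misdescribe what a new stain shows. Under your conditions, SNAP-P4C also labels Golgi and endosomes, for reasons unknown. Someone comparing pools would lose within-cell information by preparing separate digitonin samples, and someone measuring whole cells would wrongly count internal signal as surface signal.

You want one pool, however, and your masks exclude the others. Their labelling can't change your answer.

Budget twelve coverslips: two treatments, in duplicate, on three days. Stain each day's four together, hold the imaging settings constant, and compare drug with vehicle using days as your independent replicates.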